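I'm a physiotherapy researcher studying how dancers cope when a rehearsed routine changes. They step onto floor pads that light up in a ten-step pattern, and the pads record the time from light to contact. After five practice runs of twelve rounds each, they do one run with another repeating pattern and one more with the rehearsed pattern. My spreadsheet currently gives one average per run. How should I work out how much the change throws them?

Split the last three runs into individual rounds, and measure the disruption right after the change. People can start adjusting within two or three rounds, so a run average blends being thrown with getting used to it. Settling back takes about as long, making the final run a misleadingly slow comparison. Together, these would make your dancers seem less affected than they were.

Decide now on 20-step opening and closing windows, leaving out any first steps that nobody could predict. Use each dancer's median time for correct steps, and graph every round.

The initial cost is the changed run's opening time minus the fifth practice run's closing time. Should practice runs show warm-up or rest effects, compare opening with opening.

To measure adaptation, find the opening-to-closing improvement in the changed run and deduct that in the fifth practice run. Track recovery separately in the final run, excluding its first three rounds from any baseline.

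These timings are borrowed from a little eye-tracking evidence and may differ for stepping. Keep your whole-run difference alongside, and rely on it if the changed run's graph is flat.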